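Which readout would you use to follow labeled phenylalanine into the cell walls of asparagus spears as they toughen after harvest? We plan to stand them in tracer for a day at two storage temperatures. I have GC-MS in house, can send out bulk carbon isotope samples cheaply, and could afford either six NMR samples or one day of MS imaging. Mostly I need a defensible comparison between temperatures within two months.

I'd use your GC-MS to measure labeled lignin monomers after thioacidolysis. It distinguishes lignin from labeled protein and allows proper replication.

1. Feed ring-13C6 phenylalanine at about 0.5 to 1 mM to six to eight matched spears per temperature in each of three runs, with unfed controls. Swap chambers between runs if possible.

2. Record uptake by weight, correcting for evaporation. Cold spears drink less, which could masquerade as slower lignification.

3. Take the fibrous outer tissue at a fixed position near the cut, rinsed well, since a lignifying base can capture phenylalanine and leave little for tissue higher up. Measure free phenylalanine enrichment in that same powder, adding harvests at about 4 and 12 hours to follow its rise.

4. Prepare washed walls for thioacidolysis and monitor m/z 269 and 275 for silylated guaiacyl products, and 299 and 305 for syringyl. Hydrolyze another portion in alkali for ferulate and its dimers, which also contribute to toughening.

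5. Report labeled product per gram of wall, with and without correction for precursor enrichment, alongside shear force on parallel spears. Feeding may itself speed lignification, so describe these as rates in fed spears.

Pilot the cold treatment in week one, as it will give the weakest signal. How far label travels in asparagus is uncertain, so use consecutive 2 cm segments to choose your position. If the signal is undetectable even at the base, switch to the more sensitive bulk isotope analysis on protease-treated walls, checking residual protein and calling the result total wall incorporation. Six NMR samples would suit a question about linkages, and imaging one about location, but neither offers enough replication here.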